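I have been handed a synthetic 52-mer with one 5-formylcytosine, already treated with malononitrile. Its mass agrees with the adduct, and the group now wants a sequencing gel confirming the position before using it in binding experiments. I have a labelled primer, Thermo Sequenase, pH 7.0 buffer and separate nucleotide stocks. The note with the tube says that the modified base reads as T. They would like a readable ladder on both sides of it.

My first thought is to add extra dATP, but that would make things worse. At pH 7.0 this enzyme inserts both A and G opposite the adduct, MfC, and it pauses after inserting A. I would get truncated products around the site in every lane. I need less dATP and more dGTP.

How much should I shift them? Borrowing the preference of the related KlenTaq enzyme, the fraction receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That gives about 60% at equal concentrations and 30% with fourfold excess dGTP. It estimates insertion, so I cannot treat it as a stall fraction.

I will use final concentrations of 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Each 10 µL reaction gets 3 pmol primer, 4 pmol template and 2 U enzyme. Insertion at the adduct is slow, so I will allow two hours at 60 °C.

I need six tubes. Four get one terminator each: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP. MfC gives some ddGTP termination and could pass for C, so the fifth gets 112.5 µM 3,7-dideaza-ddATP, which may need custom synthesis. I must hold pH 7.0, where that base is protonated and prefers MfC to T. If it gives bands at template T positions, I will use less. The sixth has no terminator, and I will call MfC only where the fifth lane is much stronger than this background.

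If strong pausing persists, I will lower dATP:dGTP further, scaling each canonical terminator with its dNTP. I will compare stalled with full-length product and watch for new stops from dATP shortage. Mass spectrometry could identify the base inserted in the stalled strand.

Some pausing may remain. Support for this recipe is thin and limited to qualitative reads of short synthetic templates, so my control lane matters.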